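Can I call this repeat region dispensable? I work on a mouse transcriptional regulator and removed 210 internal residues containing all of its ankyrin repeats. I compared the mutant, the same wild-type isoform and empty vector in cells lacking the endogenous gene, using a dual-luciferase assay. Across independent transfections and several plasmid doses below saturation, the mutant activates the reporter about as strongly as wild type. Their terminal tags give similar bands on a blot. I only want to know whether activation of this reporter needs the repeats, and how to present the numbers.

Yes, you can call the repeats dispensable for this activity.

A deletion of that size causes trouble when activity disappears. The loss might reflect removal of the active element, but it might also reflect a disabled neighbor or a mislocalized protein, even with a normal blot. In that event you would cover the interval and both flanks with small deletions, and test fragments lacking the region, before assigning anything.

Your mutant still works. Whatever the reporter requires is present and functioning without the repeats, and there is no endogenous copy to supply them. With no loss to explain, the standard comparison is enough.

1. Divide the experimental luciferase signal by the control luciferase signal in each well. Average technical replicates within each transfection.

2. At each dose, calculate retained activity as (mutant − empty vector)/(wild type − empty vector). Take all three values from the same experiment. Zero represents background, and one represents wild-type activity.

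3. Plot the value from each independent transfection, with the mean and a confidence interval. The interval tells readers how large a partial defect could have escaped notice.

4. Show the dose series next to the tag blot. This is your strongest support for comparable potency, since excess protein or a saturated reporter could otherwise hide a weakened mutant.

5. State the isoform, deletion boundaries, cell line and promoter, and conclude that the ankyrin repeats are not required for activation of this reporter under these conditions.

Keep the conclusion at that scope. The repeats may matter for another function or in another cell type, and this experiment does not show which remaining segment activates transcription. Neither question has to be settled before you report the answer you have.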